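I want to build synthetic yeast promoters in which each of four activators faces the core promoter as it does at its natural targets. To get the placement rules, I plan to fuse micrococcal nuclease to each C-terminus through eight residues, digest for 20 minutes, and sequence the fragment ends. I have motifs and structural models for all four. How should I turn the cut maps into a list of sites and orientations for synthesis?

Cut maps record where the tethered nuclease can reach, so settle the fusions before designing promoters. Eight residues need not reveal direction and can eliminate cutting, probably when the terminus lies far from DNA. Use about 33, including an intervening 3×FLAG, and tag whichever end your models place nearest DNA. This default has limited support, so confirm cutting at known targets. Derive placement rules from roughly 30-second digests, reading direction from one-sided cuts at strong motifs. Leave symmetric cases undecided, and exclude late, poor-motif peaks until independently validated.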